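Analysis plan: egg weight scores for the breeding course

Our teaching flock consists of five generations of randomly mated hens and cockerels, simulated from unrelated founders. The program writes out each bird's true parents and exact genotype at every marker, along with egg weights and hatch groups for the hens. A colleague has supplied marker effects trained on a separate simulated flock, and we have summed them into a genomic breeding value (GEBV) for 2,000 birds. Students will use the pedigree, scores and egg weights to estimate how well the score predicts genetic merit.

Accuracy will be estimated as the genetic correlation between GEBV and egg weight, using bivariate REML with the GEBV residual variance fixed near zero.

That constraint causes trouble when genotyping mistakes, imputation errors or wrongly recorded parents give the GEBV variation that does not follow the pedigree. The residual variance then has to be estimated, as does the residual covariance if birds have both observations. Here the program supplies exact genotypes and true parents. Each score is an additive sum of alleles inherited through the very pedigree being analysed, so it is fully heritable by construction.

1. Build the relationship matrix A from all five generations. Use every egg weight, including those of unscored hens, and no records from the training flock.

2. Model egg weight as hatch group + animal + residual, and GEBV as mean + animal + residual. Maternal terms are needed only if they were simulated.

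3. Give the animal effects covariance G ⊗ A, where G is an unstructured 2 × 2 genetic covariance matrix. Take starting variances from single-trait fits and begin with a small genetic covariance.

4. Fix the GEBV residual variance at a negligible positive value so that the software can run, and omit the residual covariance. Estimate the egg weight residual variance normally.

5. Calculate accuracy as cov(a,g)/√[var(a) × var(g)], where a and g are the additive effects for egg weight and GEBV.

6. Report accuracy with its standard error, and state that GEBV heritability was set to one because the genotypes and pedigree are exact.

A student's single-trait fit may put GEBV heritability slightly below one through sampling alone. That would not call for a change of model, since this flock has no source of error for a GEBV residual to describe.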